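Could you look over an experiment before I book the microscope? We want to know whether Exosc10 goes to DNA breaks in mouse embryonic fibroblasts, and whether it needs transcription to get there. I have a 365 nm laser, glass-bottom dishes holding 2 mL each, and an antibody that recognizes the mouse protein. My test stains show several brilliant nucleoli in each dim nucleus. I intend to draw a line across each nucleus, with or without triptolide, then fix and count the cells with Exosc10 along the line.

The most useful change is to release Exosc10 from the nucleoli before irradiating. They dominate your images and probably leave little protein free to reach the breaks, so even your controls could look negative.

1. Pilot actinomycin D at 40 nM for one hour in unirradiated cells. This preferentially inhibits RNA polymerase I. Look for dimmer nucleoli and brighter nucleoplasm, and titrate to the lowest dose that gives both. The evidence is qualitative and comes from HeLa cells, so your fibroblasts need this check.
2. Confirm with ethynyl uridine that nucleoplasmic transcription continues. Recruitment appears to require polymerase II, and a high dose such as 8 µM impairs it. Also check γH2AX with the drug alone, since it intercalates into DNA and stresses nucleoli.
3. Sensitize the experimental dishes overnight with 10 µM BrdU.
4. Add your release dose one hour before irradiation. For 40 nM, put 2 µL of 40 µM stock into 2 mL. Stagger the dishes to equalize exposure, and keep the drug in any replacement imaging medium.
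5. Add 10 µM triptolide or vehicle for the last 30 minutes before irradiation. Both groups need equivalent nucleolar release, because vehicle alone would leave the control stripes hard to see.
6. Irradiate, including one drug-free dish for comparison. Fix at 30 minutes, adding earlier times if you wish, and stain for Exosc10 and γH2AX.
7. Score the percentage of γH2AX stripes that contain Exosc10, using 20–30 cells per preparation across three experiments.

Report the pretreatment with your results, since changing the available pool may alter stripe intensity and timing. Leave it out if you later measure repair efficiency or the recruitment of RPA or RAD51.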